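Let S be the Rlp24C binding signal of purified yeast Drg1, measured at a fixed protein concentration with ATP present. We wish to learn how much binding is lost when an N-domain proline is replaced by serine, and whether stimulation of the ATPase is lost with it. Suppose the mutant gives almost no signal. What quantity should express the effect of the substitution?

The usual ratio, S(mutant)/S(wild type), omits a variable: the purification condition, p. Purification with ADP lowers wild-type Drg1's signal, yet can allow an otherwise nonbinding variant to bind, despite ATP in the assay. Numerator and denominator can thus move oppositely, so p does not cancel even when shared.

The measurable quantity is therefore R(p) = S(mutant, p)/S(wild type, p), and detecting its dependence on p requires two conditions. Purify both proteins without nucleotide and with 1 mM ADP throughout. Report both ratios with their conditions, and treat basal and stimulated ATPase rates likewise.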